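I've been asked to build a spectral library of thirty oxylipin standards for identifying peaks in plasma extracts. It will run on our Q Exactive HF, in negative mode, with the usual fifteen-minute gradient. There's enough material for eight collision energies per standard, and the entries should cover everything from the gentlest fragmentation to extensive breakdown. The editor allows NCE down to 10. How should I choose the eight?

Wanting the gentlest spectra pulls me toward the end of the dial. But an allowed value only tells me what the software will take. Where the output levels off before the control does, closely spaced settings buy copies of one measurement.

For these compounds on the HF, that levelling often covers everything below about NCE 18, perhaps because the delivered energy can go no lower. Entries at 10, 12, 14 and 16 could use half my material on one spectrum, leaving gaps where the fragments actually grow in.

So the plateau gets one interior point. I'll first take replicates at 10, 18 and 20. A difference between 10 and 18 means adding low settings, and agreement among all three means seeking the edge higher up. Otherwise I'll acquire 10, 18, 20, 22, 24, 27, 32 and 40, and allow interpolated library spectra only above the edge.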